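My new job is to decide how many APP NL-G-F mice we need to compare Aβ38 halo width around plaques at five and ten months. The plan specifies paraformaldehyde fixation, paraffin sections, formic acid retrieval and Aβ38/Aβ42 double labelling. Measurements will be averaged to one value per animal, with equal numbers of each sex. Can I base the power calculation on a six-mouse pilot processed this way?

The obvious worry is counting plaques as independent replicates, but averaging by animal takes care of that. What bothers me is measuring a boundary after a treatment that might move it. If preservation leaves material poorly anchored, its final spread partly reflects the processing, and more samples only estimate that spread more precisely.

In this line, paraformaldehyde with formic acid gives hazy Aβ38 around an Aβ42 core, probably because the plaques are underfixed. My pilot could supply the mean and variance of an artefact, and I would size the whole study to measure it.

Bouin's or Davidson's fluid gives solid plaques, so fixation has to be settled first. After PBS perfusion, I will immerse one hemisphere of each pilot mouse in Davidson's for a day and the other in paraformaldehyde, then stain and image them identically. If a measurable halo remains in the Davidson's halves, I will calculate animal numbers from those and use that fixative throughout.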